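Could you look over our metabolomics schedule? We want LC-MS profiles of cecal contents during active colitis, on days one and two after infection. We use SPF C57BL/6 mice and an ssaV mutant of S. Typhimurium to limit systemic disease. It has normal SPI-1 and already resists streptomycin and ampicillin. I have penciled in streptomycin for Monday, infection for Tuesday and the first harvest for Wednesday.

Change Monday's drug. Your mutant lacks SPI-2 function, so after streptomycin Wednesday's ceca could be packed with Salmonella but scarcely inflamed, even with normal SPI-1.

On Monday, gavage all groups with ampicillin sodium salt (20 mg in 50 µL sterile water), which makes early colitis more dependable. At the same hour on Tuesday, infect orally with 5 × 10^7 CFU. On Wednesday, check cecal histology and confirm that fecal lipocalin-2 clearly exceeds 200 ng/g before running extracts. Few colonies have been examined, so rehearse this in several of your own mice.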